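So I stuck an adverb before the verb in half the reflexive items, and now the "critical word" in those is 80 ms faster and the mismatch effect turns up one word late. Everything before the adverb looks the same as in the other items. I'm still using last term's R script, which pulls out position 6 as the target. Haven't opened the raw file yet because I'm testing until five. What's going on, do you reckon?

Your script is most likely pulling the wrong word. The adverb pushes the reflexive to position 7, so position 6 is now the word before it. That would explain both the faster times and the apparently late effect.

After five, print the word at position 6 for one item of each type. If it's off by one, use position 7 for the adverb items and shift their spillover regions too. Better still, add a target position column to your item file and code regions relative to that. If it really is the reflexive in both, the delay may be ordinary spillover, so analyze the reflexive and the next word in all items.

Carry on testing, since an indexing error leaves the raw data intact.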